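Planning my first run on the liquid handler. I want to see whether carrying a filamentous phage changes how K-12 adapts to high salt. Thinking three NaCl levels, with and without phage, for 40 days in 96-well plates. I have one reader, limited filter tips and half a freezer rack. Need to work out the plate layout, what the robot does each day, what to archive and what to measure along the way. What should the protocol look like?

I would run 12 populations per condition, 72 in all, on two plates, with phage on one and none on the other, since cross-contamination is a major risk, along with phage loss. Fill the outer wells with medium, and distribute 36 cultures and 24 blanks across the inner 60, balancing salt levels by position. For M13 or fd, your K-12 must carry F, which MG1655 lacks.

Pilot the salt range first. LB with 0, 0.4 and 0.7 M added NaCl is a reasonable start, provided infected cultures regrow within a day at the top level. Found lines from 12 colonies, splitting each across all six conditions, and infect at about ten phage per cell before adding salt. Rehearse with dye, then run three days with alternating infected and uninfected wells to check for carryover.

Each day, have the robot dispense 148.5 µl of medium into fresh plates, mix the old cultures and transfer 1.5 µl, or use 2 into 198 if that is its reliable minimum. This gives about 265 generations. Handle the uninfected plate first, use breathable seals, and shake at 37 °C with humidity, because evaporation raises the salt. Transfers need 2,880 tips, so reserve filters for the 1,440 infected ones and dispense medium with clean plain tips. Refrigerate yesterday's plates as a backup.

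Include about 1% uninfected ancestor at every transfer to sustain new infections. Otherwise most lines may lose an unselected phage, probably through imperfect inheritance, even with F selected. To save tips, dilute a fresh overnight from frozen stock 1:10,000 into the day's medium, using less where salt lowers culture density and keeping blanks sterile. This adds gene flow, so supplement both plates. Whether 1% suffices at high salt is uncertain, so check in the pilot that new infections occur there.

Archive the founders and days 10, 20, 30 and 40 in 15% glycerol at minus 80 °C. That is ten plates, plus two for a duplicate endpoint. Spin plates before unsealing them.

Read endpoint OD daily, and run growth curves on each archive, one plate at a time. Weekly, spot all supernatants on an F-positive lawn to catch phage loss or contamination, restarting contaminated controls from the archive. Finally, assay ancestors and evolved lines together at all three salt levels, comparing each line's gain over its own infected or uninfected founder. Check carriage by colony PCR too, as growth cannot show whether a line is infected, and losing the phage can look just like adapting to salt.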